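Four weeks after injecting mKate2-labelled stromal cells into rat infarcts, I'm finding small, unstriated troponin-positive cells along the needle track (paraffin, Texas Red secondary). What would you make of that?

My first suspicion is that you are seeing mKate2 from the injected cells. It emits at about 633 nm and shows well through a Texas Red filter. Paraffin processing often weakens fluorescent proteins, but you can't assume it abolishes them. Small, unstriated cells along the track fit surviving stromal cells, so this isn't yet evidence of cardiac differentiation.

Next likeliest are macrophages, which gather along needle tracks and can contain autofluorescent pigment or engulfed myocyte debris. Nonspecific secondary binding is also possible, especially if an anti-mouse secondary is recognising rat IgG in the scar.

I would separate these on adjacent sections, keeping exposures identical:

1. Take one through dewaxing and your usual retrieval, then mount it with DAPI and no antibodies. If the cells are still red, that signal isn't troponin staining. Signal largely confined to the red channel suggests mKate2, while granules glowing in several channels suggest autofluorescence.
2. Run a secondary-only control. If this adds signal, switch to a secondary cross-adsorbed against rat and block with 5% serum from its host species.
3. Repeat the troponin with a 488 secondary, using surviving myocardium as the positive control. If the scar is too autofluorescent, use DAB with a peroxidase block and a no-primary control, since haemosiderin is also brown. Far-red detection needs care because mKate2 can leak into some Cy5 filter sets.
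4. Identify the cells with CD68 and an antibody validated for mKate2. Many anti-RFP antibodies raised against DsRed or mCherry won't recognise it.

If you have vehicle-injected hearts, include one, because similar cells along that track cannot be donor cells.

Should troponin persist in the new channel, mKate2-negative, CD68-negative cells are probably injured or dedifferentiated host myocytes. For cells positive for both troponin and mKate2, confirm with confocal stacks that the signals share one cell, then stain for sarcomeric alpha-actinin and Nkx2.5. Even then, I would report cardiac marker expression only, as fusion remains possible and the cells lack sarcomeres.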